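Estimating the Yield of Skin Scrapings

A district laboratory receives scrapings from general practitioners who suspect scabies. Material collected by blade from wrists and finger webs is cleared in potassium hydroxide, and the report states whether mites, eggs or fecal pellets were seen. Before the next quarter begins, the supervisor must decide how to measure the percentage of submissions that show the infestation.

Most people would insist on a complete scan and total the slides showing any of the three signs. Yet thorough searching cannot recover an object that the reader sees and rejects. Scraping chops mites apart, larvae leave broken shells behind, and these remains easily pass for debris.

Train readers on reference photographs, scan at 100×, and score five findings separately. A mite shows its mouthparts and most of its body in one field. An egg has a complete shell. A mite fragment is a detached leg or a piece with or without mouthparts, sometimes bearing just a bristle or a few spines. An eggshell fragment is a split shell, a boat-shaped half, a sliver or a scrap. Pellets count only in piles, and need two experienced readers' agreement when they stand alone.

Divide slides with any accepted finding by all slides read. Report the traditional figure alongside, and check the effect of excluding positives based solely on slivers or scraps, which mimic artefacts. Omitting fragments may lose up to a third of positives, but the evidence is limited, so rely on your own comparison.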